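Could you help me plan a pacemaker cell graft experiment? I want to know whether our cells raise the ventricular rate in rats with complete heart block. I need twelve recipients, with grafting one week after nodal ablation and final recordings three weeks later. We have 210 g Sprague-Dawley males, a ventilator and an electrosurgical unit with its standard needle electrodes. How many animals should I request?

Ordinarily you would insert the needle and order spares, but powered needles stick and tear on removal, so half your rats could bleed out before grafting.

Change the electrode before calculating numbers. Round and polish a 0.8 mm wire, set it against the myocardium between fat pad and aorta without piercing, and coagulate at 20 W for 5 seconds. Keep off the aorta, which a 2 mm tip usually injures fatally.

Success differs between labs, so measure yours in a pilot. Divide twelve by the fraction of operated rats alive and still blocked at four weeks, then allow for grafting losses.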